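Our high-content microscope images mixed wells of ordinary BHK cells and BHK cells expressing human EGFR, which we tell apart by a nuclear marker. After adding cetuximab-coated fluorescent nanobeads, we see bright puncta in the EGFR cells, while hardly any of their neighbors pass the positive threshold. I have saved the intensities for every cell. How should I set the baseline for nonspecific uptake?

Most people would use the neighboring cells, but their hamster EGFR may bind cetuximab even though mouse EGFR does not, and thresholding can hide weak uptake. Image additional wells containing free cetuximab, added an hour before the beads and retained, starting around 80 µg/mL and increasing until inhibition plateaus. For each population, measure mean intensity above vehicle. Its blocked value is its baseline, and the decrease estimates receptor-dependent uptake. Look for that decrease in the ordinary cells before calling them negative. Evidence for hamster binding is thin, so verify any decrease by staining and knockdown.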